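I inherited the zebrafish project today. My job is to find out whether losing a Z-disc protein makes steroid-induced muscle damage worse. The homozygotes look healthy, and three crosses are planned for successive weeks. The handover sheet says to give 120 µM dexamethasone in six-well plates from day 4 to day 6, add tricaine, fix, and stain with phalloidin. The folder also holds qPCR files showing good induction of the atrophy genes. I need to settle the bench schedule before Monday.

Nothing on that sheet makes the fish use their muscles before the tricaine goes in. Larvae in wells mostly sit still, and a weakened fiber probably stays anchored until something pulls on it. I could spend three weeks photographing normal-looking trunks and miss a real difference. The qPCR only tells me that the drug is acting.

I will add an hour at 39 °C at the very end to get them swimming. They have to be awake, so the tricaine stays on the shelf until that hour is over.

There is little evidence behind those exact numbers, so a pilot comes first. I want a few detachments in dosed wild types and hardly any in vehicle fish. Deaths or heavy damage everywhere will mean shortening the exposure. If nothing detaches, I will recheck fbxo32 and trim63a in unheated siblings from that batch before pushing harder. I must also avoid warming anyone before dosing, since that can protect the fibers.

For the real runs, each genotype needs drug and vehicle, each heated or left at 28.5 °C. That makes eight groups, with at least 20 larvae in each across the three crosses.

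On day 6, I will use equal volumes, put a probe in the medium, and time every dish alike. I should film them too, because mutants that swim less could look deceptively sturdy. After the hour I will count deaths, give 0.2 mg/mL tricaine, and move them straight into 4% paraformaldehyde for at least 18 hours at 4 °C.

Someone else can code the tubes before staining. I will count curled stumps beside gaps at somite boundaries, bin larvae as 0, 1–6, or 7 and above, and run a chi-square test, or an exact test if bins are sparse.

If heated mutants tear on vehicle alone, some fragility is independent of the steroid. Heat also stresses proteins, so my figure legend will specify detachment under heat challenge.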